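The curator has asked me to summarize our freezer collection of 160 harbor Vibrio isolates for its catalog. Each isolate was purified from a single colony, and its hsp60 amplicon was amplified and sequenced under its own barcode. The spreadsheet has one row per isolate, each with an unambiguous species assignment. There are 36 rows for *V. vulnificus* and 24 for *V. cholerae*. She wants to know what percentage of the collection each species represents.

Each row came from one purified colony, one PCR and one identification. The sequence supplied a name, and the isolate was then counted once, however many reads it produced.

I would be wary of these two species if the percentages were read shares from mixed community DNA. There, *V. vulnificus* and *V. cholerae* tend to take more than their share of hsp60 reads. Each has a copy on both chromosomes, which may contribute along with primer affinity, and I would need mixtures of counted cells to calibrate the result.

Here, though, the species never shared a reaction, and read yield never enters my arithmetic. An isolate that amplifies twice as well still occupies one row. The assignments are all clear, so no isolates drop out of the denominator either.

I'll simply divide the counts by 160. That makes *V. vulnificus* 36/160, or 22.5%, and *V. cholerae* 24/160, or 15%. I'll do the same for the other species, head the column "Percentage of isolates in the collection" and send it to her.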